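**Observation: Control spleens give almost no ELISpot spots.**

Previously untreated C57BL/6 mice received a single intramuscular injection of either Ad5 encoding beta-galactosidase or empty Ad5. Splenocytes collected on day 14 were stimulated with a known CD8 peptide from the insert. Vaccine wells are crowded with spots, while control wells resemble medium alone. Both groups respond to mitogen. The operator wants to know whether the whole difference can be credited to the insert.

**Explanation:** It can. Empty Ad5 distorts a comparison when it precedes an Ad5 vaccine, because it usually weakens the response to that vaccine. That effect varies among laboratories and should be checked against buffer-first mice in any repeat-dose design. These animals were naive and injected only once, so no earlier exposure could interfere. The controls are blank because they never encountered the antigen.

**Action:** Proceed normally. Subtract each mouse's medium-only count, express the result per million cells, and report the difference between groups with its confidence interval.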